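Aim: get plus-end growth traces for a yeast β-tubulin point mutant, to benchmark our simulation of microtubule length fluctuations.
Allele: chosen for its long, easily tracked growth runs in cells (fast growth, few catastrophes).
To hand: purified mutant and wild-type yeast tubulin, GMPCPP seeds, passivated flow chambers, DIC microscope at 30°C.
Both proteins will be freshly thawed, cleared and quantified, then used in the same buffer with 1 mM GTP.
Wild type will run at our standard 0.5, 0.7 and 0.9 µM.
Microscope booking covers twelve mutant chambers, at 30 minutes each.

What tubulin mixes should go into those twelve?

A mutant dimer comes out of the clearing spin cold and soluble, meets GTP, and begins warming as it enters the chamber. It then spends several minutes at 30°C while someone finds the seeds and focuses. Wild-type dimers at the standard concentrations mostly stay free until they meet a seed. This allele, however, was chosen for fast growth and rare catastrophes, which suggests that its dimers hold on to one another unusually well. The same property could stabilise small oligomers and let microtubules nucleate throughout the solution.

At 0.5 to 0.9 µM, the mutant therefore risks assembling before recording starts. Stray polymers would clutter the field and consume free tubulin, and with few catastrophes they would return little of it. Seeded ends would then grow at an unknown, falling concentration, and that drift would contaminate the fluctuations the simulation must reproduce. Fresh thawing, clearing and quantification deal with starting aggregates and loading errors, but cannot prevent assembly after warming. Passivation only limits sticking to the glass.

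The cellular phenotype might depend on regulatory proteins, so stronger assembly in vitro is not certain. That argues for a series reaching well below the standard range while retaining one shared concentration. Blending in wild-type tubulin might suppress nucleation, but would produce traces from a different, mixed lattice.

Plan on pure mutant tubulin at 0.1, 0.2, 0.35 and 0.5 µM, with three chambers each, in the common buffer with 1 mM GTP, mixed cold just before loading. Run one of each first, in ascending order, looking for unseeded microtubules and for growth that slows during the half hour. Let those four settle the remaining eight. If a concentration shows either sign, or gives no growth, reassign its repeats within the range that grows steadily. If 0.5 µM is clean and the lowest mixes fail to elongate, move their chambers up to 0.7 and 0.9 µM.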